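Treat flower buds with a peroxide scavenger, see the petal cells change shape, and you may think that you have shown what peroxide does. But in Arabidopsis, repeated doses of the scavenger potassium iodide also raise the superoxide signal, for reasons unknown. Either oxidant could be responsible. The general difficulty is that we name an intervention after one of its effects, then forget to ask about the others.

Now let us move to the kidney.

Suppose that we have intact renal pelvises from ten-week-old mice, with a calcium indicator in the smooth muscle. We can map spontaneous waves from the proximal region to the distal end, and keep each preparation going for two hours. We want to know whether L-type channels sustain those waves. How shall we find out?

We will have to take something away and interpret the loss, so any second effect will be folded into our answer. Pick isradipine as your scavenger, so to speak. L-type entry is the intended casualty, like peroxide, but T-type entry can change too. Since it appears to help the waves, you risk overrating L-type channels.

Here is something the petals could not tell you. At 1 µM, isradipine abolishes detectable waves, while another dihydropyridine, nicardipine, leaves their frequency and propagation almost untouched. Isradipine may be blocking T-type channels, or nicardipine may be missing Cav1.3, a less sensitive L-type channel, or both. We do not yet know.

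So use four groups: nicardipine, isradipine, the selective T-type blocker TTA-A2 and time-matched vehicle. Climb tenfold from 1 nM to 10 µM, with ten minutes of exposure and five of recording per step. If both dihydropyridines suppress waves at submicromolar concentrations, you have support for L-type dependence. If they disagree, report that, and name both candidate explanations.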